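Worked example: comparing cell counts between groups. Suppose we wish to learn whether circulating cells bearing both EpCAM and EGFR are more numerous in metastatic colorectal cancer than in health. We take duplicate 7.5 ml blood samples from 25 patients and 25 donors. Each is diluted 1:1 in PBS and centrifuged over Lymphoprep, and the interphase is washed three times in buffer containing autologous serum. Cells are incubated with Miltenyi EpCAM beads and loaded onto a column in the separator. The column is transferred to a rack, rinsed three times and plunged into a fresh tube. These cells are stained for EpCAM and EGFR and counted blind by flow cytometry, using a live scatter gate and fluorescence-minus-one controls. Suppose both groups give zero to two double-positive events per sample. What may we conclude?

Notice that the column leaves the separator before it is rinsed. It retains bead-labelled cells only while it sits in the magnetic field. Once it is on an ordinary rack, the three rinses carry most of those cells into the waste, and plunging collects only the remainder.

How much does this matter? We would expect some loss anyway from the gradient, washes and enrichment. If, for illustration, those steps lost half the cells, a patient with 40 would still yield 20 and stand apart from the donors. If rinsing off the magnet then removed nine-tenths of the rest, that patient would yield two, and patients with only a handful would usually yield none. Treating both groups alike does not help, because only the patients are expected to have tumour cells to lose. Both groups are driven down to background.

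Blinding and fluorescence-minus-one controls protect the counting and gating, but say nothing about recovery. Duplicates simply repeat the loss.

We therefore cannot conclude that the groups are alike, or that the patients lack these cells. We should rinse the column while it is in the magnet and remove it only for elution. Before repeating the comparison, we should also spike donor blood with known, small numbers of cells bearing both markers and confirm that the full procedure recovers a useful proportion.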